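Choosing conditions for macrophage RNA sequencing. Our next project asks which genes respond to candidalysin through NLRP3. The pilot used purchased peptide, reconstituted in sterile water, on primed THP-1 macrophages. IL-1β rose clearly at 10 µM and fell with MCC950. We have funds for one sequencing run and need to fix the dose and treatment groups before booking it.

Repeat the pilot first. Candidalysin in water is largely a microparticle suspension, so you could end up sequencing a response to engulfed particles.

1. Dissolve fresh powder in neat DMSO, using 302 µL per mg of net peptide for 1 mM. Adding a little DMSO to the aqueous stock will not rescue it.
2. Prepare 100× doses in DMSO, dilute 1:50 in serum-free medium, and add 50 µL to wells holding 50 µL. Include 1% DMSO controls to establish tolerance.
3. Measure IL-1β and LDH after three hours across 0.1–10 µM. Choose a dose where IL-1β is still rising, probably 1 µM or below, because water understates activity.
4. Inspect dilutions at 200× beside vehicle and a soluble peptide. Microparticles should be absent.
5. Retest both preparations after one hour with 2 µM MCC950, using nigericin as the positive control. Inhibition confined to the particulate preparation suggests an artefact and undermines the planned NLRP3 comparison.

Evidence is narrow and laboratories disagree, so let your own repeat decide the sequencing groups.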